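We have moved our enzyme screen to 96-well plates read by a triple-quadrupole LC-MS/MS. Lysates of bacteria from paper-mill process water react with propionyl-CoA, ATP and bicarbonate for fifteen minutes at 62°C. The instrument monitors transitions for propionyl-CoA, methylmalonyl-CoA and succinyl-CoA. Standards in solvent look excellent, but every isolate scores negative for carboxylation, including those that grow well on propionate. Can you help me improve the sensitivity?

Add free methylmalonate to what you measure before tuning anything. All your transitions require an intact CoA ester. If lysate at 62°C hydrolyzes the product promptly, even an active carboxylase can score negative, and little will reach succinyl-CoA.

1. Rerun a few lysates with 40 mM NaH¹³CO₃ and 1 mM propionyl-CoA, keeping your usual cofactors. Leave ATP out of one set of wells and propionyl-CoA out of another.
2. Quench at 0, 5 and 10 minutes and evaporate under nitrogen. Heating with acid can decarboxylate the analyte.
3. Add 1:1 MTBSTFA and dry acetonitrile, hold at 70°C for 30 minutes, and inject on a GC-MS.
4. Locate methylmalonate with a standard, making sure that it separates from its isomer succinate.
5. Calculate excess label as area(290) − R × area(289), where R is the unlabeled standard's ratio, about 0.24.

Score an isolate as qualitatively positive if the excess grows only in complete wells.

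Experience with this approach across organisms is limited, so also follow methylmalonyl-CoA spiked into lysate at 62°C. If it persists, your existing readout is suitable and the negatives have another cause. If it vanishes without giving methylmalonate, trace downstream products.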